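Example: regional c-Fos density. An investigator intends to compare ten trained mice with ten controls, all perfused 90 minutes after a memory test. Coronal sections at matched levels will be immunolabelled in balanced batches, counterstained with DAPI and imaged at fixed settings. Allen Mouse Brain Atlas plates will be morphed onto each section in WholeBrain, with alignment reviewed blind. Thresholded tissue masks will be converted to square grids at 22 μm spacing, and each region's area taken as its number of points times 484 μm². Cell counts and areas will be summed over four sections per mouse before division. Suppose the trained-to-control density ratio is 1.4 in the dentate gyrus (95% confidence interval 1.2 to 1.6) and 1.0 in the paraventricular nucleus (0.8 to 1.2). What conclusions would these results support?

Let's follow a neuron. It responds during the test, transcribes Fos within minutes, and holds near-peak protein at 90 minutes. Perfusion comes too quickly for its own stress to add much protein, so we are sampling the intended period.

Could the area estimate mislead us? Each point correctly represents 22 × 22, or 484 μm². Even a small nucleus of roughly 0.05 mm² contains about 100 points per section, and boundary errors over four sections should average to a few percent at most. Atlas misalignment could be larger, but to create a ratio of 1.4, we would need dentate areas underestimated by nearly 30% in trained mice alone. Matched levels and blind review make that implausible, and shared errors largely cancel.

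We can conclude that trained mice have about 40% higher dentate c-Fos-positive cell density after testing, with 20 to 60% compatible with the data. The paraventricular nucleus shows no detectable difference, although changes of about 20% either way remain possible. That pattern favours a regional effect over a uniform rise, which we would confirm with a group-by-region comparison. It associates training with greater dentate recruitment, without establishing that those cells store or are needed for the memory.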